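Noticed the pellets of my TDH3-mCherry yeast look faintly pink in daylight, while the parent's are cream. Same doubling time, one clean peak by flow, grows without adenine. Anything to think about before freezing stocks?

Go ahead and freeze them. The TDH3 promoter is among the strongest in yeast, and it commonly makes enough mCherry to tint a pellet pink in daylight. Growth without adenine rules out the usual alternative, the red pigment of ade1 or ade2 mutants, while the normal doubling time and single peak indicate uniform expression with no obvious burden.

Your usual stock procedure is all you need:

- Grow a fresh overnight from a single colony of the clone you tested, using YPD for an integrated construct or selective medium for a plasmid.
- Mix equal volumes of culture and sterile 30% to 50% glycerol, and put the vials straight at −80 °C.
- Make a working vial and a backup, ideally in separate freezers, and save a second verified transformant if you have one.
- To revive, scrape a little from the frozen surface onto a plate without thawing the vial.

Put "pink pellet from mCherry, Ade+" in the strain record so that nobody later mistakes the color for an ade2 mutation or contamination.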